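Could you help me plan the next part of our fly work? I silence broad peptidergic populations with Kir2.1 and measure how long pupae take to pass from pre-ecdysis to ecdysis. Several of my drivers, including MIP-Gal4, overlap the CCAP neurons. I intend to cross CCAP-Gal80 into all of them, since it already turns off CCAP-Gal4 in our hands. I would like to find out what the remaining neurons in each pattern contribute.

Suppression depends on the balance of Gal80 and Gal4 inside each individual cell. Every driver sets a different balance, so your CCAP-Gal4 result does not carry over, and the best protection may come from the promoter of another gene those cells express.

First, map what you need to protect. The neurons that launch ecdysis sit in abdominal neuromeres 1–4 and contain CCAP, MIP, allatostatin CC and both bursicon subunits. Silencing them stretches a wait of roughly ten minutes beyond an hour, or prevents the switch. A leak there could plausibly conceal an acceleration, although that bias is unmeasured.

Second, choose candidates from that whole set of markers. This is the most important change to your plan. For MIP-Gal4, begin with Pburs-Gal80, which has the narrower pattern, or Burs-Gal80. Both suppress it in those cells, where CCAP-Gal80 leaves some activity. The support is qualitative staining in wandering larvae, and your other drivers could rank the lines differently.

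Third, account for the cells you give up. CCAP/MIP neurons in neuromeres 8–9 are mapped as bursicon-negative and should stay silenced. If you need them, try carrying CCAP-Gal80 as well, treating the pair as unproven until you have checked it.

Fourth, image every driver and Gal80 pairing with UAS-mCD8-GFP at pupal ecdysis. Double-label for GFP and the peptide, and examine all relevant segments. Accept a pairing when the protected neurons show only peptide and the intended targets keep their GFP.

Finally, measure from pre-ecdysis onset to ecdysis onset for each Kir2.1 pairing, the same genotype lacking Gal80, and the parental controls. Use the images to judge whether disagreements arise from residual Gal4 activity or from different cells being covered. Completing ecdisis shows only that enough function survived. If that is all you require, CCAP-Gal80 may serve, but assigning an effect wholly to the remaining neurons requires clean staining.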